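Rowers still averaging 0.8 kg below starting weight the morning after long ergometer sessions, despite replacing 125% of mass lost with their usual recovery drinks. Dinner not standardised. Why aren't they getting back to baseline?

Most likely, 125% simply doesn't cover the losses between the session and breakfast, especially if the drinks and dinner are low in sodium. A rower who loses 2 kg and drinks 2.5 litres has only 500 ml spare, while urine and overnight evaporation can easily exceed a litre. Some of the 0.8 kg may not be dehydration, though, so I would consider these causes in order:

- Too little of the drink is being retained. Sports drinks typically contain only 10 to 25 mmol/l of sodium, and drinking quickly promotes urine production. Give 150% over three to four hours, with 40 to 60 mmol/l of sodium or salty food. Each gram of table salt per litre adds about 17 mmol/l.
- Glycogen is not being restored. Each gram is stored with roughly 3 g of water, so a 200 g shortfall could explain the whole gap. Provide about 1 g/kg of carbohydrate hourly for the first three to four hours, including dinner, and 6 to 10 g/kg over the day.
- The baseline is misleading. If starting weight is taken later in the day, after meals, it can easily be 0.5 to 1 kg above waking weight. Use the average of three rested mornings, nude and after voiding.

Check the baseline first because it costs nothing, then measure first-morning urine specific gravity. Low mass with readings above about 1.020 and thirst points to a fluid deficit. Low mass with each rower's usual urine concentration points towards glycogen or gut contents. Also make sure the post-session weight is taken nude and dry, since wet kit hides sweat loss.

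For the next session, provide a standard salty, carbohydrate-rich dinner, use the 150% schedule and allow water freely with the meal. If the gap persists, collect all urine until morning. Large, dilute volumes call for more sodium and slower drinking, while small, concentrated volumes call for more fluid. If the drinks are concentrated and milk-based, also ask about loose stools, since these drinks can be poorly absorbed after hard exercise, and try a weaker mix in anyone affected. If waking weight drifts down over weeks, review energy intake.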